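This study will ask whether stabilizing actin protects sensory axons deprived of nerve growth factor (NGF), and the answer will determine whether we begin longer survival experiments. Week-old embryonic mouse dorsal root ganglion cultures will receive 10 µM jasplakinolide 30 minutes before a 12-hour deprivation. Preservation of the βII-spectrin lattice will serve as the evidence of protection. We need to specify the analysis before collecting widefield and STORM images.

STORM data arise only where label is present, so periodicity describes the spectrin that remains detectable. In this system, jasplakinolide preserves that order but produces occasional unstained stretches. Deprivation alone diminishes order without diminishing coverage through 12 hours. Periodicity by itself would thus exaggerate protection.

We will sample unbundled distal axons solely from βIII-tubulin images. The first endpoint will be the proportion of tubulin centerline length positive for spectrin in registered, binarized widefield images, with continuous, focused tubulin required across gaps. The second will be the autocorrelation peak near 190 nm minus the trough near 95 nm, with empty segments excluded and their exclusion reported. Each will be compared with matched vehicle controls, with and without NGF.

Is this sure to work? We can rely on the two endpoints to distinguish missing staining from disorder. Lowering the dose to avoid gaps is only something to try, checked by comparing coverage in drug-treated and vehicle-treated healthy sister cultures. We will decide on survival experiments using both endpoints, and describe normal periodicity with reduced coverage as protection confined to stained regions.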